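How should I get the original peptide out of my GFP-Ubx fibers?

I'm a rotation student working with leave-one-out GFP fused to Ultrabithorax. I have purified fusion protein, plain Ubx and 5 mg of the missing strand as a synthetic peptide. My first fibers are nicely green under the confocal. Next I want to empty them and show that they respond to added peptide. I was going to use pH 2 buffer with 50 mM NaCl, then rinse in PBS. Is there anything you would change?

Best answer: What jumps out is that your sensor will refold right next to Ubx, which is positively charged. The pocket you are emptying has negative residues around it, even though GFP overall is only weakly charged. When you rinse in PBS, those residues will probably cling to Ubx and cover the site. Your fibers would go dark and stay dark.

The big fix is 1.0–1.25 M NaCl for both the strip and the refold. Don't compromise at 0.5 M, which is too little, or push to 1.5 M, where background swamps the response. Detergent helps a bit, but it won't replace salt.

Make your fibers from 10% fusion and 90% plain Ubx to cut down on glowing oligomers, and pick ones 10–20 µm wide, as thick ones seem to hold peptide. Then give them 10 minutes in each of these baths, all made in 50 mM Tris plus 50 mM NaH2PO4:

1. Start at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Move to pH 8.75 with 0.3 M NaCl. The lower salt here is intentional.
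3. Go to pH 7.5 with 1.25 M NaCl, 10 mM 2-mercaptoethanol, 10 mM imidazole and 0.1% CHAPS, which helps clear the SDS.
4. Do that one again with 20 mM imidazole.

Leave them overnight at 25°C in 120 µM peptide, 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, alongside a set without peptide. Correct the green signal for diameter and blue dityrosine fluorescence, then express it relative to untreated fibers.

The evidence is thin and the mechanism is a best guess, so scan 0.5–1.5 M NaCl in 0.25 M steps and keep the best with-peptide to without-peptide ratio. If everything is dark, raise the salt. If everything glows, lower the salt, diameter or fusion fraction. You'll have to establish reuse and sensitivity yourself.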